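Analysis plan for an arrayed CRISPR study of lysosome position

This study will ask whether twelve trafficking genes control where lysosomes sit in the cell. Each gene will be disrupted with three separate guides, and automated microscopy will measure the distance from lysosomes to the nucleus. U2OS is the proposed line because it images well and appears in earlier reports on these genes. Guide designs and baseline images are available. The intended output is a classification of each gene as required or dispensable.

Disrupting a gene that a cell does not express removes no product, however efficient the editing. Neither sequence-confirmed edits nor earlier reports therefore establish that a negative image result is meaningful.

Eligibility will be decided before guides are purchased. We will extract untreated U2OS samples from several unrelated RNA-seq studies and express each target as its share of the protein-coding total, multiplied by one million. Samples must detect modest genes such as TBP well. Targets consistently under about one part per million will be provisionally reassigned to an expressing line, even where a publication used U2OS.

Because this cutoff is approximate and stocks vary, final entry will require clear expression in our cells under imaging conditions. We will assess raw Ct values against TBP using intron-spanning qPCR with positive and negative controls, and check protein with validated antibodies.

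Genes failing entry will be reported as untestable in this line and will not be called dispensable. For eligible genes, comparisons with non-targeting controls will count as hits only with protein loss, concordant guides and guide-resistant rescue.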